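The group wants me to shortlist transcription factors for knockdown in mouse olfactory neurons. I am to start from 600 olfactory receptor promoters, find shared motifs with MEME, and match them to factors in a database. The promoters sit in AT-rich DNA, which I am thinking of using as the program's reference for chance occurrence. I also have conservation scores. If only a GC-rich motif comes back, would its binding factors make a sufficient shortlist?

Mouse olfactory receptor promoters contain a conserved homeodomain motif that MEME passes over when its background comes from nearby DNA. With a genome-wide promoter background, homeodomain-like motifs appear. My shortlist could therefore omit a whole family of factors.

I'll run matching searches under both backgrounds and save both outputs. Then I'll mask the dominant motif and TATA boxes and rerun, remembering that masking alone doesn't rescue MEME's local search. For known motifs that never appear, I'll scan with their matrices. Any extra AT-rich motif must score better than it does in searches of a few dinucleotide-preserving shuffles, and its sites must be more conserved than other promoter bases.

A labmate reading over my shoulder asks, "Does anyone actually know why it misses them?"

I tell her that the best guess is that AT-rich sites look ordinary against AT-rich DNA, but that this isn't proven. The miss happens whatever its cause, so I'll use both backgrounds and add factors for the extra motifs that pass both checks.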